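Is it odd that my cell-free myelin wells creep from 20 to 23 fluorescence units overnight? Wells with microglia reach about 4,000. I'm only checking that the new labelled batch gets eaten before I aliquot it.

No, that's not odd. A rise of 3 units is less than 0.1% of your signal with microglia, and could easily come from reader drift, slight evaporation or a small pH shift in the medium overnight.

Assuming the label is pHrodo or a similar pH-sensitive dye, 4,000 against about 20 says the batch is being eaten, so go ahead and aliquot it. Mix the suspension as you dispense, since myelin settles, and freeze single-use portions at minus 80, protected from light.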